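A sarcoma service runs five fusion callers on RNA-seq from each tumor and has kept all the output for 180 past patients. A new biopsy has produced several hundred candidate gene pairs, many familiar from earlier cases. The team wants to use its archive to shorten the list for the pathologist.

Each caller reports real fusions plus its own errors. Suppose a pair is real in a fraction p of patients, and one caller falsely reports it in a fraction e of the rest. Counting any call gives a frequency near p + (1 − p)e. When e is large, even a rare driver looks like a common artifact and gets deleted.

If two callers must agree, a false count needs two errors in the same sample, which is much rarer unless they share a weakness. Agreement also removes many rare errors that frequency cannot catch. It must therefore come first, in both the archive and the biopsy.

1. Harmonize gene names and match unordered pairs, keeping each caller's orientation, breakpoints and read counts.
2. Require k callers, trying two and three against confirmed positives. Every caller misses some fusions, so avoid unanimity.
3. Compute consensus frequency = past patients with at least k callers supporting the pair in one sample / patients analyzed. Compute each caller's own frequency too.
4. Remove pairs above 10% consensus frequency, provided this comfortably exceeds your commonest driver's prevalence, which it may not in sarcoma. If only one caller reports a pair frequently, discount its vote and review the others' support. Inspect high frequencies for shared errors.
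5. Because transcription can run into a neighboring gene, remove likely read-throughs between same-strand genes under 200 kb apart. Require four supporting reads from at least one caller.
6. Exempt known pathogenic pairs when two callers agree, and list their single-caller detections for review.

These frequency rules are reasoned remedies with little direct testing. Check them on diluted controls and confirmed cases, leaving each patient out of the table. Repeat without the exemption to see which step would lose an unlisted driver. Review intergenic breaks and internal tandem duplications separately, since few callers can vote on them.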